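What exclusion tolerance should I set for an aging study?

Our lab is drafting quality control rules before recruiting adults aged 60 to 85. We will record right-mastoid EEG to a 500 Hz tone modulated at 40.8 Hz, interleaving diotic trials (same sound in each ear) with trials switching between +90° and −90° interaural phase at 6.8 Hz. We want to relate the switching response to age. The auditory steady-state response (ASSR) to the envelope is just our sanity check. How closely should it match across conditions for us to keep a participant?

A tolerance centered on zero difference is the natural choice, but good recordings with your stimulus are not centered on zero. The measured 40.8 Hz ASSR is larger on average in switching trials, even with identical envelopes. You would risk excluding people for a normal response.

Since you haven't started, change the modulation to 81.6 Hz and leave switching at 6.8 Hz. There the ASSR does not differ detectably between conditions. Your switching response will grow too, with no evident gain in signal-to-noise ratio, so keep the planned recording time.

Pilot that stimulus and confirm that the ASSR is comfortably above noise. Compare conditions at 81.6 Hz and the flanking harmonics, 74.8 and 88.4 Hz, then compare nearby nonharmonic noise and artifact rejection rates. Keep those last two checks permanently, as a poor recording can still produce matching amplitudes. They would also be my starting point if you were forced to stay at 40.8 Hz.

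Specify 81.6 Hz, base the tolerance on pilot repeatability, and have a mismatch trigger a review of noise and rejections before anyone is excluded.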